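Calcium rises substantially when isoprenaline reaches cells overexpressing a supposedly uncoupled β2 adrenergic receptor. Little of the mutant even gets to the surface, but abundant expression and amplification inside the cell probably make that little sufficient.

A biotin-synthesis enzyme deprived of its catalytic serine can likewise sustain bacterial growth when overproduced, since traces of biotin suffice. The serine then looks dispensable. Neither mutation gives a true zero, and each assay makes much of what is left.

**Worked case**

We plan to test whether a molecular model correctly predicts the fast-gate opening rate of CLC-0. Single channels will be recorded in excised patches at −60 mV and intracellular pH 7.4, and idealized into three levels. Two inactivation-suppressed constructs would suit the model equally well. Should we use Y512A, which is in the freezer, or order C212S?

Both constructs carry a label, like "uncoupled" or "dead", that says nothing of how much activity remains. The remnant here is slow gating, magnified by the length of its closures instead of by overexpression. Lowering expression therefore cannot help. The extra shut time reduces the apparent opening rate, and could make us reject a correct model.

The two mutants are known to differ, though on limited recording. Under these conditions Y512A inactivates about once a second, with some closures under 200 ms that merge into the fast distribution. C212S shows essentially none beyond 100 ms, so order C212S. If Y512A must serve meanwhile, discard all zero-current events longer than five fast closed-time constants, about 50 ms, together with their entry and exit transitions.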